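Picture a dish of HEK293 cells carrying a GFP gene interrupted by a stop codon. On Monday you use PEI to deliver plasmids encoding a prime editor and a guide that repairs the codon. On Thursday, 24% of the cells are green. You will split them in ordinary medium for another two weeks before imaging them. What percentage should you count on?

Count on fewer, even though the repair is permanent and harmless. Edited cells probably took up the most PEI and DNA, so they lag or die. One lost doubling would turn 24% into 14%. The evidence is limited, so recount every three days until readings settle. To test the edit's fitness, sort, allow recovery, and follow a 1:1 mixture of green and dark cells. A steady ratio implicates delivery. Then use a gentler reagent or integrate a selectable editor driven by CAG rather than CMV. If that edits poorly, check expression before blaming your guide.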